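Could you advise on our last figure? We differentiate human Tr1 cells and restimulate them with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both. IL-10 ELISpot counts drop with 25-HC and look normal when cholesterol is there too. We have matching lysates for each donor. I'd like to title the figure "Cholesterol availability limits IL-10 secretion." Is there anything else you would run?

Rescue is usually read as proof of shortage, but soluble cholesterol can reactivate the SREBP-2 targets that 25-HC repressed, removing the block itself. Run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 on all four groups, especially the double treatment. Divide 2^−(target Ct − reference Ct) by each donor's vehicle value. If the genes stay repressed during rescue, bypass is probable. If they recover, you cannot separate supply, restarted synthesis and 25-HC neutralisation, or dismiss intermediates. Your title should then be "Cholesterol counteracts suppression of IL-10 by 25-HC."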